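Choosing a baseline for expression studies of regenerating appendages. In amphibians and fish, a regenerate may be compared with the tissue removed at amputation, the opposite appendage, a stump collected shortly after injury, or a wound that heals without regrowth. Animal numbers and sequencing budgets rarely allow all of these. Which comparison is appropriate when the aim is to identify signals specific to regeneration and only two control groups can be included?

I would choose the wound that heals without regrowth and the tissue removed at amputation. The wound accounts for inflammation, re-epithelialization and repair, which dominate many lists of supposed regeneration genes. The amputated tissue provides a paired, uninjured baseline without extra animals, and shows whether a difference reflects a rise in the regenerate or a fall in the wound.

1. Match the wound as closely as possible for position, tissues injured and time since injury. A skin wound alone is a weak control for an amputation through bone, muscle and nerve.
2. Take the baseline from the part of the removed appendage next to the cut, since expression varies along the proximodistal axis. Preserve it immediately.
3. Aim for four to six biological replicates per group at roughly 20 to 30 million reads each, balancing groups across extraction and library batches. If money is tight, reduce depth before replication.
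4. Call a gene a candidate when it changes in the same direction against both controls. Test regenerate against wound directly, accounting for samples from the same animal, because significance in one list and absence from another does not establish a difference.

The early stump is the best substitute when no comparable nonregenerating wound is possible, as is often true in fins. It matches the injury exactly, but confounds regeneration with elapsed time and may already express the signals that initiate regrowth, so you risk discarding them. The opposite appendage is usually the least useful, because it largely duplicates the uninjured baseline and can respond systemically to amputation, as it does in axolotls. It is preferable when animals grow or develop substantially during the experiment and age matching matters.

None of these controls corrects for cell composition. A blastema contains less differentiated tissue, so a gene can appear induced simply because the cells expressing it are more common. That includes red cells, which are nucleated in these animals and may collect in regenerates, bringing growth factor and protease transcripts. This may not hold in your species, so test a blood sample by qPCR. Check leading candidates by in situ hybridization in both regenerates and wounds before calling them specific.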